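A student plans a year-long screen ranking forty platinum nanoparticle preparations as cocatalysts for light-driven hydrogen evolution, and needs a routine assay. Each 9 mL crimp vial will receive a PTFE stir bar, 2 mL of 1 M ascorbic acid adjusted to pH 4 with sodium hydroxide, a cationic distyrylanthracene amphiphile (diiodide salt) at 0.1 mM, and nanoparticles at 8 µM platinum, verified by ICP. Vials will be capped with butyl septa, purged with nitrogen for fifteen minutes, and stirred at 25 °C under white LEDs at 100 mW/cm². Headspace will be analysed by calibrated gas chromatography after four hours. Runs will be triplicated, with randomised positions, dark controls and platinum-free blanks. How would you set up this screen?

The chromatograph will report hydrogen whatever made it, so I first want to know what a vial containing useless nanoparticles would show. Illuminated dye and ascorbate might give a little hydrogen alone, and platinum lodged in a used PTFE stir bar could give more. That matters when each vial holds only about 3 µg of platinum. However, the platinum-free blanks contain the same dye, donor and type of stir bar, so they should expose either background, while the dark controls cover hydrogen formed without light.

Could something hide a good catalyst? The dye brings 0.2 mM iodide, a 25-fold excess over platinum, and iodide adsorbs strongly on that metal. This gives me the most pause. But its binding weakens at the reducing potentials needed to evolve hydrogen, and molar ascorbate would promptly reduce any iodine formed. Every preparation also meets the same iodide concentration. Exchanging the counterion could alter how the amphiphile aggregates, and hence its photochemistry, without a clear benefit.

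That dependence on aggregation deserves a second look. Does anything show that the dye is assembled in this medium? This kind of flexible emitter needs restricted motion to keep its excited state long enough to react. High ionic strength would ordinarily favour assembly, so I could not predict a failure from principle, but none of the controls tests it.

The limited experimental evidence on these cationic dyes suggests that the anion matters more than the salt concentration. In 1 M ascorbate the diiodide dissolves, barely fluoresces and gives essentially no hydrogen with platinum. The student could get forty results indistinguishable from the blanks. Extra iodide pairs with the headgroups and brings back both aggregates and activity, with the platinum still working.

I would add sodium iodide to every vial, starting near 25 mM and fixing the dose where fluorescence plateaus in this ascorbate solution. Before the screen begins, one known active platinum preparation should be run with and without the salt, to confirm that particles and hydrogen appear together. Every vial should then be mixed the same way, without heating.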